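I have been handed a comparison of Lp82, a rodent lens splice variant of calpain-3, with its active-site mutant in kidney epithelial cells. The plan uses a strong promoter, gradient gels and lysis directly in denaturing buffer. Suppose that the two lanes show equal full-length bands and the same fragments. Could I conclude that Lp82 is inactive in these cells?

That would mean judging what an enzyme does by what happens to it. The two can come apart whenever something else acts on the enzyme, since a working copy and a broken copy are then treated alike. Kidney-cell proteases might cut both constructs while Lp82 cleaves its substrates and barely touches itself. I could be writing off an active enzyme.

Changing the active site removes only self-inflicted cuts, whose share can vary with isoform and host. In melanoma cells, the 84 kDa calpain-3 variant and its mutant yield similar lanes, probably owing to other proteases, yet essentially only the wild type makes cells detach. So I could conclude only that these fragments do not appear to need Lp82's activity. To decide whether it is active, I will measure substrate cleavage with wild type, mutant and empty vector at matched times, looking for an excess with the wild type alone.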